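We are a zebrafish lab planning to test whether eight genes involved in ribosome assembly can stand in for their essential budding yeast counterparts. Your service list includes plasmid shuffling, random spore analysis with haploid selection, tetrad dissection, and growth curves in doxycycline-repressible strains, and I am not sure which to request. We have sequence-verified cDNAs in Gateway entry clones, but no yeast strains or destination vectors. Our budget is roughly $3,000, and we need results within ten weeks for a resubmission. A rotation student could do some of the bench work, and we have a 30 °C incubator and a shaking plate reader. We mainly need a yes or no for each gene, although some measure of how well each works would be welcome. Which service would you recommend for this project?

I'd request plasmid shuffling for all eight. It gives a clear yes or no, and the surviving strains depend entirely on the zebrafish gene, so your student can use them to measure how well each works.

Ask for LR cloning into a CEN LEU2 vector with a constitutive promoter such as GPD, and deletion strains covered by the yeast gene on a URA3 plasmid. Each test needs empty vector and yeast gene controls, with three transformants spotted on 5-FOA. Allow roughly six to eight weeks including strain construction. That step will drive the cost, so get it quoted against your $3,000 first. Check that your entry clones have stop codons, too.

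Your student can then compare doubling times with the yeast gene control in YPD at 30 °C, reading every 15 minutes for 48 hours. Add spot tests at room temperature, since ribosome assembly defects are often cold sensitive.

If building shuffle strains is too slow or costly, choose doxycycline repression wherever strains already exist, though residual yeast expression can blur weak rescue. Random spore analysis suits larger screens and can miss real rescue in some setups, so if you use it, check its negatives by tetrad dissection. Otherwise, tetrads are best saved for ambiguous results. Retest negatives with a weaker promoter before reporting them, because overexpression can be toxic.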